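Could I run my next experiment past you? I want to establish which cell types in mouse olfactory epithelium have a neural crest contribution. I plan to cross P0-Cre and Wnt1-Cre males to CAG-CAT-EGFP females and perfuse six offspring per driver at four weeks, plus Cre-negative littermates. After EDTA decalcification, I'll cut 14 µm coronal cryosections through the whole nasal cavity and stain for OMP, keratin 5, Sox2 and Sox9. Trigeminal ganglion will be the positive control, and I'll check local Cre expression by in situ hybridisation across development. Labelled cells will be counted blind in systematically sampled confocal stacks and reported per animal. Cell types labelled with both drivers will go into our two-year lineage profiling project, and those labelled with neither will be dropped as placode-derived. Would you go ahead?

For a crest-derived cell to be counted, its ancestor must express Cre and excise CAT, the cell must still transcribe the reporter at four weeks, and its EGFP must survive processing. False positives could arise if either driver is active in the placode or epithelium itself, but requiring both drivers and checking Cre expression across development addresses that reasonably well. Cre-negative littermates cover autofluorescence and reporter leak, while confocal stacks with markers should distinguish epithelial cells from neighbouring ensheathing glia.

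False negatives are less well covered. Either driver may miss some crest cells, though using two reduces that risk. Fixation followed by EDTA generally preserves EGFP, so decalcification is not my main concern. The weak step is continued transcription. CAG-CAT-EGFP is a randomly integrated transgene, and despite its nominally ubiquitous promoter, expression can be weak or silenced in particular cell types. A cell can therefore carry the recombined allele and remain dark, though results differ between labs on whether this reporter misses cells in olfactory epithelium. A labelled basal cell could even produce neurons or sustentacular cells that turn the reporter down as they differentiate.

Both crosses use the same reporter, so they would share that blind spot, and their agreement would look like independent confirmation. The trigeminal ganglion shows only that the reporter works in ganglion cells, and the in situ hybridisation tests Cre rather than EGFP. Nothing yet shows that each epithelial population could turn green, although you would drop populations for two years on that assumption.

I would go ahead with one addition. Cross the reporter to a germline Cre deleter, and examine offspring that inherit the recombined allele at four weeks, using identical processing and markers. Every cell should then be green, so the labelled fraction gives your detection ceiling for each type. Drop a population as probably placode-derived only if it labels nearly completely in this control, leaving the others unresolved. I cannot say that silencing will occur, but I am confident the present design could mistake it for placodal origin.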